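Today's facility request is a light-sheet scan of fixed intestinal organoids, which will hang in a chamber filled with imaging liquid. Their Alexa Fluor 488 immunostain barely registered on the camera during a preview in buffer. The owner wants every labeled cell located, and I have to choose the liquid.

I will equilibrate the organoids in OPTIClear and fill the chamber with it, provided our optics suit its refractive index of 1.47-1.48. Iohexol dims xanthenes like this dye whichever microscope excites them, and higher concentrations cost more light. Ordinary RIMS would surround them with 80-88% w/v, whereas OPTIClear uses 32% and makes up the index with thiodiethanol and N-methylglucamine. Some loss will remain. Organoids are an extrapolation, so I will first compare spares in both liquids at equal exposure, looking at outer and central cells.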